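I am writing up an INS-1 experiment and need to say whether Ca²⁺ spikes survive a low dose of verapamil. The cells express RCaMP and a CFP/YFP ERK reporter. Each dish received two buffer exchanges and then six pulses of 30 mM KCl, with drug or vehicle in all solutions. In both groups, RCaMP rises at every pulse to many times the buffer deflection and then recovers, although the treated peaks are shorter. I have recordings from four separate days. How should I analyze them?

The natural first move is to score spikes straight from RCaMP, and your recordings support doing so.

That approach fails when a drug pushes Ca²⁺ rises below what the indicator can resolve. A flat red trace may then conceal real spikes, and you would need a high-affinity sensor such as YC-Nano50 in sister dishes without the ERK reporter. Your treated cells respond far above the buffer deflection at every pulse, so you can work with the data you have.

1. Outline individual cells, using the same inclusion criteria for verapamil and vehicle. Exclude cells that detach or drift out of focus, but do not select by response size.
2. Subtract the intensity of a cell-free region from the red channel in every frame.
3. Average each cell's resting signal before stimulation to obtain F₀, and express its trace as F/F₀.
4. Use the two buffer exchanges to set a threshold above both noise and exchange artifacts. Set it by the same rule in both groups.
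5. Count a spike whenever the signal crosses that threshold in time with a KCl pulse and falls again on washout.
6. Calculate the fraction of pulses each cell answers and its mean peak F/F₀. Summarize by dish and then by day, because cells sharing a dish are not independent replicates.
7. Plot representative traces on identical axes with the pulses marked, and show the daily summaries beside them.

You can then state that depolarization-evoked spikes survive this dose of verapamil. Present the shorter peaks as reduced RCaMP responses. Fluorescence is not proportional to Ca²⁺ concentration, so these uncalibrated traces cannot tell you by what fraction the underlying spikes shrank. Your question about their survival needs no further imaging.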